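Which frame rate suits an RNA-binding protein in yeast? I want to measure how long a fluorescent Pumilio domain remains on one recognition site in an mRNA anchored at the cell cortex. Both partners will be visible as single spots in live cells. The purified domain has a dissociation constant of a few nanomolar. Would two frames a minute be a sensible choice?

A movie can time only visits that span several frames, and affinity does not tell you their length. Tandem PP7 coat protein, another nanomolar binder, lasts about 3.6 s on a single anchored loop in U-2 OS cells. Pumilio in yeast may differ, so pilot sparse labelling with 100 ms exposures and measure on-times. Check that the RNA persists, vary laser power and test a weaker site. Power-independent dwell that shortens on that site approximates residence time. If dwell falls with power, use less light and quote a lower bound. Choose your interval from that pilot.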